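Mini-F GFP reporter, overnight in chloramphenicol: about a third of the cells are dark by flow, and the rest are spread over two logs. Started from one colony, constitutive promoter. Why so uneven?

My first suspicion is that many of the dark cells have lost the plasmid, even under selection. Chloramphenicol only stops growth, resistant cells inactivate it, and daughters without a plasmid inherit enough acetyltransferase to divide a few more times. They dilute their GFP as they go, which would give you a smear down to background. An intact mini-F is very stable, though, so check that yours carries all of sopABC and that the reporter isn't transcribing into those genes or the replicon.

The next candidate is the overnight culture and how it was measured. Stationary cultures contain dead cells and a range of sizes, GFP matures poorly without oxygen, and debris easily passes for dark bacteria. Third, a strong promoter can be costly enough that dim or dark mutants take over, even from one colony. Having only one or two copies adds noise, but I'd expect a few-fold spread from that, well short of two logs.

To separate these, plate a dilution on plain LB, look at the colonies under blue light, and patch 100 onto chloramphenicol. Dark, sensitive colonies mean plasmid loss, so restore sopABC or put a strong terminator after GFP. Dark, resistant colonies suggest mutation, so sequence a couple and move to a weaker promoter or ribosome binding site. If nearly all are green and resistant, blame the growth state or the measurement. Single-copy GFP can be faint on plates, so check doubtful colonies by flow.

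Alongside that, start from three freshly streaked colonies, dilute the starters 1:500 into fresh medium with 12.5 µg/ml chloramphenicol, and measure at an OD600 of about 0.3. Run filtered buffer and the plasmid-free host to define debris and true negatives, gate on singlets, and add propidium iodide to exclude dead cells. If you get one tight peak, just use exponential cultures from now on. If it stays broad with an intact plasmid, try another promoter or integrate the reporter at the Tn7 site.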